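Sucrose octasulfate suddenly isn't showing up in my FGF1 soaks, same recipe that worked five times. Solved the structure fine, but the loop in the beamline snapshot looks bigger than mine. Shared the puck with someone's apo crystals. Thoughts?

You probably collected on one of the apo crystals, given the unfamiliar loop and a soak that has worked five times.

1. Match the dataset's puck position and pin barcode, if recorded, against both loading sheets.
2. Look through the other snapshots for your loop, and ask your puckmate for those datasets. If their crystals are also FGF1, check for strong sulfate peaks at the heparin binding site, since your complex may be under their name.
3. If your pin was never shot, have it kept cold and collect it.

If the crystal does prove to be yours, repeat with fresh sucrose octasulfate, include it in the cryo, and check that no extra sulfate or phosphate has crept into your solutions. Otherwise, leave the recipe alone.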